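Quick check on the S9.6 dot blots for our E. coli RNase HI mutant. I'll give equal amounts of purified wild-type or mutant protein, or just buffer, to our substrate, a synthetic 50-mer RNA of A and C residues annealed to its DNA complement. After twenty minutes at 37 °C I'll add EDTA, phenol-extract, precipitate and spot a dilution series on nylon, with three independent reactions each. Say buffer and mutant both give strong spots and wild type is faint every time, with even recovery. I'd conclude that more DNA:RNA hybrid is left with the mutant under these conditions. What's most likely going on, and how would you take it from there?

The first thing I'd ask is whether S9.6 is seeing something other than hybrid. It can bind double-stranded RNA, but an RNA containing only A and C has no conventional way to form that, and there is no cellular RNA in the substrate. Its affinity also depends on sequence, but every tube has the same sequence, and the strong buffer spot shows that yours is recognised.

Could the mutant be doing something besides failing to cut? An inactive RNase H can still grip its substrate, and might hide it from the antibody or carry it into the phenol interface. Phenol should strip the protein off, though, and your recovery is even. Both effects would also weaken the mutant spot, whereas yours is strong. Continued digestion during workup is unlikely once excess EDTA has taken up the magnesium and the enzyme has been extracted.

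What about the products? The released DNA is rich in G and T and might fold on itself, depending on the sequence, but it would be most abundant in the wild-type reaction, which is faint. Short RNA fragments may fall off the DNA or bind nylon poorly, but that follows from cleavage, so it supports your reading. Meanwhile, the dilution series guards against saturation, and three independent reactions make a spotting accident implausible.

Most likely, then, wild type digests the hybrid and the mutant leaves much more of it intact, and I'm confident in your conclusion as worded. Go ahead as planned, quantify spots within the unsaturated range, and report each reaction relative to buffer. Keep the phrase about these conditions, since one twenty minute endpoint doesn't establish that the mutant is completely inactive or explain why it cuts less.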